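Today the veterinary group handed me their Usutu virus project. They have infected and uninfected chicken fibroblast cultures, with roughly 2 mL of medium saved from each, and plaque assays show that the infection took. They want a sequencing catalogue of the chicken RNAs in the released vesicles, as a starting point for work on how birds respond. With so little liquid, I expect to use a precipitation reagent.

Usutu particles would land in my pellet, bringing their RNA along. As flaviviruses, they should tolerate heat less well than vesicles. I'll put RNase A into all the clarified media at 1 U/mL, leave out detergent, and then give them an hour at 56°C. Warmth exposes virion RNA, and the enzyme destroys what warmth alone would leave. Next I'll spin for 15 minutes at 3,000 × g and 4°C and precipitate the supernatant. I'm borrowing from West Nile virus, so spare medium must first show negative plaques, negative viral RT-PCR and surviving RNA-containing vesicles.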